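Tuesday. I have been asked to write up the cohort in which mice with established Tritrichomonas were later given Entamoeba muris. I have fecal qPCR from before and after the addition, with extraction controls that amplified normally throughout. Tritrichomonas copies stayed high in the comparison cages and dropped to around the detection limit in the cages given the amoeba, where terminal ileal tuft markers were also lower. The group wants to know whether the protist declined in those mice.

The fecal signal has all but disappeared, which makes this straightforward. I would worry if it were flat, because steady shedding can conceal a shrinking cecal population, and that population is what tracks tuft transcripts. Then I would need cecal qPCR before suggesting suppression or altered metabolism. Here the decline is in plain view, and feces are adequate for detecting one this large. I will use the data I have, plot copies over time, and report a marked fall in Tritrichomonas accompanied by lower tuft marker expression.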